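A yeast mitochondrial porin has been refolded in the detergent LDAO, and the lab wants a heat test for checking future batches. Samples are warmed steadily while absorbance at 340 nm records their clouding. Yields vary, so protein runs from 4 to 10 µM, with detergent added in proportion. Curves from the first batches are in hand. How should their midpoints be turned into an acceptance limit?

First measure the midpoint, Tm, in two series from one batch: vary protein fivefold at constant detergent, then vary both eightfold in proportion, always at one heating rate.

The reason follows from how clouding arises. Partly unfolded proteins must meet, so more protein, P, tends to hasten aggregation. More detergent, D, can delay it, even when micelles already far outnumber proteins. Spare micelles may keep proteins apart, though that explanation is untested. For small changes, write

ΔTm ≈ −a ΔlnP + b ΔlnD.

At constant detergent, the slope against lnP is −a. At constant ratio, ΔlnD = ΔlnP, so the slope is b − a. Proportional dosing therefore cancels concentration effects only if a = b, which nothing guarantees. If b > a > 0, the first series falls while the second rises, and concentrated batches look better than they are. Two unknowns require both series.

Evidence for that rise is limited to one barrel in one detergent, so use your own slopes. Choose a dilute, well-folded condition with a complete transition, and set the acceptance limit from independent refoldings at that exact protein concentration, detergent concentration and heating rate.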